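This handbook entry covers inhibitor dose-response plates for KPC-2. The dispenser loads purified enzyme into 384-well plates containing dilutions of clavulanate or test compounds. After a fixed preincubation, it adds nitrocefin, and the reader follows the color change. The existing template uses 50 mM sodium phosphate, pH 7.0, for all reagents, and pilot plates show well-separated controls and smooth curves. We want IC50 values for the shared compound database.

1. Replace the template's diluent with 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA. This step matters most. Phosphate competes for the KPC-2 active site with a Ki of about 7 mM, so 50 mM can inflate Km and IC50 severalfold. Plate controls miss this because they contain the same competitor.

2. Weigh 2.38 g HEPES free acid, 8.77 g NaCl and 100 mg BSA per liter. Set pH 7.0 with NaOH at the reader's temperature. Do not use extra HEPES, which also raises Km when concentrated.

3. Total the phosphate arriving with enzyme, substrate and compounds. Keep it under 0.5 mM per well, where the expected bias is below 10%.

4. Lay out a validation plate with 10, 20, 50 and 100 mM HEPES at identical pH. Add a matching phosphate series if you need to interpret old entries. Varying the concentration exposes competition that a single curve conceals.

5. Bring every condition to the same ionic strength with NaCl, since salt changes rates independently. Use I = ½Σcz², counting each ion's concentration c and charge z, including counterions. A target of 0.25 M accommodates the strongest phosphate solution.

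6. Run nitrocefin saturation curves in triplicate without test compounds, so that only the buffer's effect is measured.

7. Fit each series globally to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), where [B] is the buffer concentration. Check the mixed-inhibition alternative with an extra-sum-of-squares F-test. Individual fits with increasing Km and stable kcat support competition. Accept a working concentration only if it is far below Ki.

8. Remeasure the IC50 values, because the shift depends on conditions and no single factor corrects it. Log buffer, salt, substrate concentration and preincubation time, and label phosphate results as apparent.

9. Revalidate for other enzymes, because sensitivity differs. TEM-1 scarcely responds to phosphate, whereas both buffers moderately inhibit CTX-M-14.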